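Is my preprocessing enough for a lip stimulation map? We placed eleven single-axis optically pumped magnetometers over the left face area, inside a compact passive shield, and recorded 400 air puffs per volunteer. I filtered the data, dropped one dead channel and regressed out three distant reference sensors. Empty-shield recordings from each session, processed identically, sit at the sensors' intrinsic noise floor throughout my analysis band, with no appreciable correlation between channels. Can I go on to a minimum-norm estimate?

Yes, go ahead. With a small cluster in a passive shield, the usual worry is that strong, nearly uniform interference survives reference regression. In that case, first-order homogeneous field correction is worth testing. It can cost about half the sensor amplitude and still improve the signal-to-noise ratio (SNR), because it removes even more noise.

Your empty-shield recordings settle that worry. A leftover uniform field would lift the spectrum above the sensor floor and make the channels vary together, and you see neither. The correction would take three of your ten dimensions, along with part of the lip response, with almost no interference to remove in return.

Epoch the regressed data, estimate the noise covariance from the prestimulus baseline, and compute the estimate with your ordinary lead field. Report SNR as |peak mean − baseline mean| / baseline standard deviation. Finally, plot the norm of each cortical location's lead field to see where the array is sensitive. Distrust any maximum in a poorly covered area, especially along the array's edge.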